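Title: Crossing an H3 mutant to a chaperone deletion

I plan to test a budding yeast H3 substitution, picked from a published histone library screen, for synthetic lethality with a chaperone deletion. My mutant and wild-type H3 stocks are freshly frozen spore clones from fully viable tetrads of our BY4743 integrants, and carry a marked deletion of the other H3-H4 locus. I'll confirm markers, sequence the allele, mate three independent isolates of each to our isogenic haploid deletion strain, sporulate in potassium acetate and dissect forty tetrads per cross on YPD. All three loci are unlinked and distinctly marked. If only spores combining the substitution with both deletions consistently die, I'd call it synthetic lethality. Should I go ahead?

The deletion parent brings wild-type copies of both H3-H4 loci into the cross, so the first question is whether they could mask the substitution. They could in many spores, but your distinct markers identify those in which the mutant is the only source of H3. With three unlinked loci, one spore in eight should carry the full combination, or roughly twenty per cross. You can usually infer a dead spore's genotype from its surviving sisters.

Deleting the second locus also lowers histone supply, and a marker cassette can alter expression of neighbouring genes. Either might sensitize cells to losing a chaperone. However, your wild-type H3 integrants go through the same cross with the same deletion, so death from dosage or the shared construction should appear there too. Mutant spores that retain the chaperone show whether the substitution is tolerated as the sole H3.

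Histone mutants can acquire suppressors or extra chromosomes during propagation, which would be a concern with an old library stock. Yours are freshly frozen clones from fully viable tetrads, with little opportunity for such selection. A ploidy problem would also tend to kill spores across genotypes, and would hardly single out the same class in three independent isolates.

Potassium acetate starves the cells and drives meiosis, where chromatin defects can matter, but these diploids carry wild-type histones and a working chaperone gene. A dominant meiotic defect should show as poor sporulation or broadly reduced viability. Dissection on YPD does require spores to germinate as well as divide, so it won't by itself establish the stage at which they fail. That bears on the mechanism, and your proposed call doesn't depend on it.

Go ahead as planned. I'm fairly confident that the risk of a misleading result is low, and consistent death of only that class would support synthetic lethality when the substitution is the sole H3.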